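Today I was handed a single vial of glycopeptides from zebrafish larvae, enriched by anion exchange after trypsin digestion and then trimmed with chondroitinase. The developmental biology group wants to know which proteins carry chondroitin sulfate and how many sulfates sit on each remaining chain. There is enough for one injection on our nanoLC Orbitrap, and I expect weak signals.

My instinct is to alternate polarities because sulfate is fragile. But where does it fall off? Loss is extensive in HCD and appears limited in gentle nanospray, so negative scans would mostly cost me sequencing time. I'll run positive only, identify each peptide by HCD, and use the neutral precursor mass M: sulfates = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the unsaturated hexasaccharide. The evidence comes from one setup, so I'll overlay traces one sulfate apart. If lighter forms exactly track heavier ones, I'll report minimums.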